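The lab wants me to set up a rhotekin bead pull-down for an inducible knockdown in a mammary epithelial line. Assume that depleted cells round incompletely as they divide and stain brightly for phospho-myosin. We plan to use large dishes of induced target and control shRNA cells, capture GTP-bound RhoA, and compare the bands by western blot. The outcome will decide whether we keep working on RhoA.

The standard pull-down starts from unsynchronized dishes, and equal bands from those could make us drop RhoA too soon. Beads sample the same mixed population that a G-LISA does. In cultures of Rac1-null mouse kidney collecting duct cells, that population shows normal RhoA activity, as do G1/S cells, whereas RO-3306-arrested G2 cells show an excess over controls. This isn't established for a mammary knockdown, but with so similar a phenotype I should start by looking there.

1. I will induce both shRNA lines identically, verify depletion, and seed enough dishes to get ample protein from cells that stop multiplying.

2. Each line will supply a freely growing sample, a G1/S sample and a G2 sample. G1/S takes two rounds of 2 mM thymidine, 18 hours apiece, with a 9-hour break. G2 takes 20 hours of 2 µM RO-3306. I won't borrow nocodazole for this, as it would give me mitotic cells.

3. I will scrape each G2 dish into cold buffer the moment its block finishes. Large dishes are slow to handle, so the rest will stay in drug until their turn. Washing them all first could let some advance into mitosis.

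4. I will clear the lysates quickly, save an input aliquot, and incubate equal protein with the beads in the cold. After washing and blotting, I will divide bound RhoA by input RhoA.

5. Small parallel wells will tell me whether the arrest suits this line. I need comparable G2 enrichment by DNA staining and cyclin B1, and no surplus of phospho-histone H3 in the knockdown.

6. I will run knockdown and control from the same condition in adjacent lanes and compare within those pairs, labeling any G2 increase as measured under RO-3306.

We will decide about RhoA after I have quantified the G2 lanes.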